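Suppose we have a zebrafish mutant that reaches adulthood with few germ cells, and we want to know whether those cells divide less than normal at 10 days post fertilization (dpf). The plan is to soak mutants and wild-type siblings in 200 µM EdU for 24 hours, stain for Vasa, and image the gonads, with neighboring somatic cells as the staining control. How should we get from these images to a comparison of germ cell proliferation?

Start with what produces a labeled nucleus. EdU must enter the larva, the cell must replicate DNA during exposure and incorporate enough EdU, and detection must work. Labeled soma establishes entry and detection. It establishes nothing about incorporation in germ cells.

A blank germ cell therefore has two readings: it was not going to replicate, or the assay missed it. The second does happen in larval zebrafish under this exposure. Poor incorporation and stalled replication are both possible explanations, so we cannot deduce that a higher dose would help. We need evidence that does not depend on EdU.

Cell number supplies it. In a closed population, the change in number equals cells added by division minus cells lost, so a rise requires division. Count Vasa-positive cells through whole gonads of untreated fish of each genotype at 8, 10, 12 and 14 dpf, using optical sections 5 µm apart.

Growing wild types then provide the missing control, which is needed because results differ between labs. Expose about ten from 10 to 11 dpf, alongside vehicle-only siblings, and stain for EdU, Vasa and phospho-histone H3 (pHH3). If untreated counts rise from 10 to 12 dpf and germ cells stay blank, EdU is missing proliferation.

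Counts also reflect cell loss, so add a mitotic marker. Fix unexposed larvae in 4% paraformaldehyde overnight at 4°C, stain for Vasa, and detect pHH3 with an HRP-conjugated secondary and tyramide, including a no-primary control. For each larva, calculate:

Index = 100 × (Vasa-positive cells with nucleus-wide pHH3) / (all Vasa-positive cells).

This can reach roughly half of wild-type germ cells at 10 dpf, but far fewer two days earlier, so match ages closely. It is a relative index and gives no division rate.

If germ cells label reliably, keep EdU, reducing exposure if it lowers their pHH3 or numbers. If counts are flat and pHH3 is scarce, repeat during clear growth. If only soma labels while germ cells increase, compare genotypes by the index and counts.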